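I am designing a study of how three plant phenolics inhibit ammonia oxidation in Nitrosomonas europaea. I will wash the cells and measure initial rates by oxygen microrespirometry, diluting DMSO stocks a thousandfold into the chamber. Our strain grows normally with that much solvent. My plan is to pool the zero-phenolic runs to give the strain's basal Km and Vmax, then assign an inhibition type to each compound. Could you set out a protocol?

Add a series with no solvent, because your zero-phenolic runs contain 0.1% DMSO. In short assays on washed cells of this species, that lowers apparent Km and Vmax by about a third each. Normal growth does not rule this out, and neither does a tidy fit. The cause is unknown, and different labs get different results, so establish what happens with your cells.

1. Write down the largest bias you could accept in Km and in Vmax before collecting data.

2. Grow independent cultures, wash them, and divide each between assays with 0.1% DMSO and assays with none. Keep the other conditions fixed. A pH of 7.5 and a temperature of 28 °C work.

3. Measure complete ammonium curves, continuing until the rate levels off. The plateau is where the solvent's effect shows most clearly.

4. Fit v = Vmax·S/(Km + S) to each curve, with S as substrate concentration. Within each culture, divide the Km in DMSO by the Km without it, and do likewise for Vmax. Do not rely on Vmax/Km, in which the two decreases cancel.

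5. Calculate a confidence interval for each ratio across cultures, and see whether it sits wholly within your allowance around one. If it is too broad to decide, add replicates. Failure to reach significance is not a pass.

6. For the mechanism work, dissolve the phenolics directly in medium where you can, accepting a narrower dose range for poorly soluble ones. Where DMSO is necessary, keep it minimal and identical at every dose, and run both solvent-only and solvent-free controls.

7. Assign inhibition types for DMSO-delivered compounds against the solvent-only curve. Against plain medium, even an inactive phenolic could look uncompetitive.

Pool the DMSO runs as basal kinetics only if both parameters pass step 5. Otherwise, publish the solvent-free values as basal.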